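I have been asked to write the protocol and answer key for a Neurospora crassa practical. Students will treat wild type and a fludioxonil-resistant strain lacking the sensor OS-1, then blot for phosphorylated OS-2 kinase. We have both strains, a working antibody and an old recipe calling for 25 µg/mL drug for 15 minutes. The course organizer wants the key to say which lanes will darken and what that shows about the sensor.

My first impulse is to write "no increase in the mutant." But resistance describes growth, and drug in great excess can reach the kinase without the sensor. How large is this dose for Neurospora?

I need the wild-type IC90, the concentration that cuts growth by 90%. If 25 µg/mL divided by that comes to around a hundred or more, I should expect some response in the mutant, and students could wrongly dismiss OS-1.

Before writing the key, I will give both strains vehicle and 1, 10 and 100 times the IC90, using the class's medium, culture age and timing. Plate values only roughly predict behavior in liquid, and the bypass has no universal threshold. I will compare each lane with its own vehicle control and untreated wild type, since the mutant's resting band may be darker. Target transcripts will give me a second readout, and salt shock will check that an unresponsive pathway still works.

The class gets the lowest dose that clearly activates wild type. My key will state the range over which the response needs OS-1.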